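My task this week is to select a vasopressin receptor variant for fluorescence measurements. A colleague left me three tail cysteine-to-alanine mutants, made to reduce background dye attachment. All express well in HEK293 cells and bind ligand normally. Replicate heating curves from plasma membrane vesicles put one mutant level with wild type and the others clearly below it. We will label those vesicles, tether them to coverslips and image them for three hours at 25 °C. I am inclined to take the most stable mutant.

Is there any reason to distrust that order? Tail cysteines can carry palmitate, and I know its loss can be hidden in a membrane, only to show up as poor stability after purification into detergent. If we were extracting this receptor, I would purify all the variants, rank them again and map the acylation.

But what goes on the coverslip is the vesicle itself. The receptor stays in the same bilayer from the heating test through to the last image, so there is no transfer into micelles to upset the order. The curves already measure the stability I care about, and I can use them as they stand.

I'll take the mutant that matches wild type. Before booking the microscope, I'll label one batch and measure specific ligand binding at the start and after three hours at 25 °C in imaging buffer. Dividing the second value by the first will tell me how much survives a session. If binding holds and the dye background is acceptable, I'll begin imaging.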